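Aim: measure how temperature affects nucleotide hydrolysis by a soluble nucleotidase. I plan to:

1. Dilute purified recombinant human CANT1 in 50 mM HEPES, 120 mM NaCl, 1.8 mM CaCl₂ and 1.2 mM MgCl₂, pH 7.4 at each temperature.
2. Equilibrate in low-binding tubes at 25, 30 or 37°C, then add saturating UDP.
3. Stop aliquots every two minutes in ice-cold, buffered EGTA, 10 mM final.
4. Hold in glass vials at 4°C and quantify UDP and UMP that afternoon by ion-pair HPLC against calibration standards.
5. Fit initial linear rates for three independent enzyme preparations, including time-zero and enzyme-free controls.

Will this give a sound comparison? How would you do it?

A convincing set of progress curves could still give the wrong rates if hydrolysis continued while the vials awaited injection. Enzyme-free controls would not detect this, so the quench deserves the closest look. EGTA binds magnesium weakly and would be an unreliable stop for a magnesium-driven nucleotidase. CANT1, however, requires calcium, and magnesium does not substitute effectively. Near pH 7.4, 10 mM EGTA against at most 1.8 mM calcium should leave free calcium at roughly tens of nanomolar, far below what supports useful activity. Buffering absorbs the protons released on chelation, and any calcium leached from the glass would be trivial beside the spare EGTA. Appreciable residual activity would also produce excess UMP in the stored time-zero samples.

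Chemical breakdown of UDP is another possible source of product, but it should be negligible over an afternoon at 4°C and neutral pH, and the enzyme-free samples would reveal it. CANT1 does not appreciably hydrolyse UMP, while measuring both nucleotides would expose losses to surfaces or a contaminating phosphatase.

The temperature effect itself could be distorted by shifting pH, substrate depletion or enzyme decay. Setting pH at each temperature removes the first concern, and equilibrating before adding UDP avoids a warming lag. Saturating substrate makes modest changes in affinity unimportant, and fitting only the initial linear region limits the effects of depletion and product accumulation. Substantial inactivation of this human enzyme during a short incubation at 37°C is unlikely, particularly with stabilising calcium present.

The experiment should go ahead as written. Confidence is high that the quench suits this enzyme, and the risk of a misleading comparison of rates under these buffer conditions appears low.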